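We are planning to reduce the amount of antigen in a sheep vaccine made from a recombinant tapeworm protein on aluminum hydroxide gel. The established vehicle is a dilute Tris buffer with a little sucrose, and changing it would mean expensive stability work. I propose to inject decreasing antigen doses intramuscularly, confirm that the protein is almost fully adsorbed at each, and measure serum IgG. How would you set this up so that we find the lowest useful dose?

Test the vehicle before you settle the dose. In mice, influenza hemagglutinin stem protein on aluminum hydroxide is less potent in NaCl-free Tris–sucrose than with 140 mM NaCl. Titers are lower, and roughly ten times an otherwise protective dose can fail to protect, yet both formulations adsorb over 90%. If your protein behaves similarly in sheep, your proposed series would overestimate the antigen you need while passing every binding check.

1. Choose a limiting antigen dose, meaning one that gives measurable IgG well short of the maximum. Use a small pilot to locate it if necessary. A dose on the plateau can make unequal formulations look alike.
2. Make two preparations from the same protein and gel lots. Leave one in your present vehicle and bring the other to 140 mM NaCl. Match Tris, sucrose, pH, aluminum and injection volume.
3. Allow for the liquid that comes with the gel. If a salt-free gel stock makes up one fifth of the final volume, the remaining four fifths must contain 140 ÷ 0.8, or 175 mM, NaCl.
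4. Centrifuge a sample of each finished preparation and subtract the supernatant protein from the total to obtain the amount bound. Binding of 70–80% is not by itself grounds for rejection. The stem protein in PBS binds that much and still outperforms its NaCl-free counterpart on mouse titers.
5. Randomize animals between the preparations, use one injection and bleeding schedule, and assay their IgG side by side. About eight per arm is a reasonable size in mice, but set your number from the variability of sheep titers.

This comparison lets you postpone the stability expense until you know it buys something. If salt raises the titers, reformulate and run your dose series with 140 mM NaCl. If it does not, run the series in your established vehicle.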